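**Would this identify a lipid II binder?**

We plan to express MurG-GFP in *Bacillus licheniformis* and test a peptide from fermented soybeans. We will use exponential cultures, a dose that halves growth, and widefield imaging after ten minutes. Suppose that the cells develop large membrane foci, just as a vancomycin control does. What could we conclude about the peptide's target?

**Best answer**

You would be matching two treatments by their most conspicuous effect. Proteins that ride in membrane domains can pile up whenever those domains are herded together, so a shared pile need not mean a shared target.

In *B. subtilis*, depolarization by valinomycin clusters fluid domains, probably through MreB, and MurG stays with them. I would suspect this in your species too, in which case a depolarizer could pass for a lipid II binder.

Large foci alone would show only redistribution. In *B. subtilis*, the distinction is that small foci survive valinomycin, disappear with vancomycin, and give way to cytosolic fluorescence with nisin. Check whether those three references separate in your organism, using 300 mM KCl for valinomycin and a matching medium control. Then score your peptide for small foci and cytosolic signal at 10 and 30 minutes, and test depolarization and wall synthesis independently before proposing a mechanism.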